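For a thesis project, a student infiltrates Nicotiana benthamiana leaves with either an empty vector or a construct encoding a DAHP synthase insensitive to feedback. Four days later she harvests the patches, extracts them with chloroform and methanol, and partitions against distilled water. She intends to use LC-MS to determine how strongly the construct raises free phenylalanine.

**Comparing her peak areas directly is customary, so why could it mislead?**
The construct can cause arogenate to accumulate. Her unbuffered partition converts about half into phenylalanine, exaggerating the construct's effect.

**How should she prepare the samples instead?**
She should replace the water with cold 1% 2-amino-2-methyl-1-propanol at pH 10, then dissolve the freeze-dried upper phase in 80% methanol containing 1 mM NaOH. Alkalinity preserves arogenate.

**Can mass alone then identify phenylalanine?**
No, because arogenate generates identical ions within the instrument. She must resolve them by zwitterionic HILIC and match a phenylalanine standard's retention time.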